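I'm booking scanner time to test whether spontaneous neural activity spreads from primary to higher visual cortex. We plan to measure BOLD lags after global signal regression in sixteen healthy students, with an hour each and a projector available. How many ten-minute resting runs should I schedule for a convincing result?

Before counting runs, notice that each site reports through its own intermediary. If intermediaries differ consistently in speed, replication only makes their difference more significant.

Yours are the local blood vessels, whose response timing varies by seconds, against under 0.1 seconds for visual neural latencies. Primary cortex tends to respond early, so extra runs could convincingly support a spread that isn't there.

Such lags most likely owe more to hemodynamic response timing than to anything traveling, including blood. Network signals carry similar delays, so don't count on your regression. Findings differ among labs, so budget for a check. I'd start with three resting runs and two of a wide-field checkerboard, 6 seconds on and 24 off. Correlate each student's checkerboard lag map with their unregressed resting map, and test the Fisher-transformed values across students. Agreement would show that synchronous input can produce the ordering. Size the propagation study on what remains after correcting for regional timing.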